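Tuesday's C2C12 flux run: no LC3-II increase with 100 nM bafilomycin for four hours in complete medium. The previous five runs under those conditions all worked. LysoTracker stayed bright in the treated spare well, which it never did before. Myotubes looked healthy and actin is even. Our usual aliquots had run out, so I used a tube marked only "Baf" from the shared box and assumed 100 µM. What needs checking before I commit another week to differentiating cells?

The unlabelled tube is by far the likeliest culprit. Four hours of 100 nM bafilomycin A1 should largely abolish LysoTracker staining, so bright lysosomes mean the drug did not block acidification. The tube may be a weaker working stock, degraded, or even BAF, the caspase inhibitor. This run says nothing about flux in your myotubes.

1. Get fresh bafilomycin A1 or borrow a documented aliquot. Make a 100 µM stock in dry DMSO and store it in labelled, single-use aliquots at −20 °C, protected from light.

2. Test it on undifferentiated myoblasts, which saves the week. Compare 0.1% DMSO, 100 nM new stock and the suspect tube at Tuesday's dilution for one to two hours, adding 50 nM LysoTracker for the last 30 minutes. Image live at identical settings.

3. If only the new stock removes the signal, you have your answer. Parallel wells harvested at four hours can confirm the LC3-II increase.

4. If both work, suspect a dilution or addition error on Tuesday. If neither does, recheck the stock calculation and run 50 µM chloroquine for four hours as an independent LC3-II control.

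You can start differentiating now, since the test will be finished well before the myotubes are ready. Include a LysoTracker well in that run and check it before harvesting.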